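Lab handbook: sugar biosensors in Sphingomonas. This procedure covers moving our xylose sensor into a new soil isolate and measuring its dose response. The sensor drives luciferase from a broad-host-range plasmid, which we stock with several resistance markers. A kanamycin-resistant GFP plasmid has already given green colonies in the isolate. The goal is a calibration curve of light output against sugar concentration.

1. Time how quickly each antibiotic arrests wild type, then plate drug-free for ten days. Favor fast, irreversible arrest, since weak killing may spare plasmid-free cells.
2. Pilot the actual luciferase plasmid, because GFP's success may not transfer. In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1-mRFP but can fail with another cargo or origin, making gentamicin the default there. Your isolate needs its own comparison.
3. Run qPCR on total DNA, dividing marker copies by copies of a single-copy chromosomal gene. Below one, change markers, because some cells lack the sensor despite growing.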